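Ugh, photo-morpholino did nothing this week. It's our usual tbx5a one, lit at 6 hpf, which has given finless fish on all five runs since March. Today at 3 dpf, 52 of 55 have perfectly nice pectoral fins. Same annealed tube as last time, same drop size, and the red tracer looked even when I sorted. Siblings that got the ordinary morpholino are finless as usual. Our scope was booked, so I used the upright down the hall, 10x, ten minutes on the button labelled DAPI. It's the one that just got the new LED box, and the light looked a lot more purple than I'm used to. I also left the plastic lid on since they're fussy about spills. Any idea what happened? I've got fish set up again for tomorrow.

My best bet is that the new LED is the wrong wavelength. Photo-morpholinos cleave best around 365 nm, which a mercury lamp supplies well, but the DAPI channel on many LED boxes is 385 to 405 nm, where cleavage is much poorer. That fits the more purple light, and would leave your morpholino stuck to its blocking strand.

Two other things could have cut the dose:

- A 10x objective lights a spot only about 2 mm across, so if you usually illuminate a wider area, most embryos may have missed the beam. Expose a few at a time, clustered in the spot.
- The lid may have absorbed some UV, though ordinary polystyrene passes most 365 nm light. Take it off if you can.

The quickest check is to look up the LED model today, or ask its owner for the peak wavelength and excitation filter. If it is 385 nm or longer, book your usual scope or borrow a 365 nm lamp, which will need its own exposure series. If it is 365 nm with a matching filter, look at the power setting and coverage.

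Tomorrow, inject from the same tube and split the clutch:

- Light most on your usual scope with the usual settings and lid off.
- Light a few down the hall, centred and uncovered, if you want to know whether it is usable.
- Keep some dark, and include your ordinary morpholino control.
- Light some uninjected siblings to check for UV damage if you use a new lamp.

If your scope is booked at 6 hpf, take a later slot. Fin field expression of tbx5a only starts during somitogenesis, so 8 to 10 hpf should be fine if you just need finless fish. Keep them in foil until then.

I would only suspect the tube if your usual scope fails too, in which case anneal a fresh batch.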